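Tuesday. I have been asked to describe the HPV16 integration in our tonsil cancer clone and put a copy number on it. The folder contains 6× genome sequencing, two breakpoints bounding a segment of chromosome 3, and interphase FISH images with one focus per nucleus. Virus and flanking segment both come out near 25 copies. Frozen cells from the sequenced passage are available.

I could draw 25 alternating repeats, but none of this excludes a second, purely viral array. Its two host junctions could escape sequencing, and its focus could be faint or merged. I need to divide the copies first.

I'll probe a single-cutter Southern for virus and multiply 25 by the junction bands' share of signal. A 7.9 kb band would suggest tandem virus, provided a noncutter digest excludes episomes. Then I'll check the count by two-color fiber-FISH, scoring about a hundred virus-positive fibers, including those lacking chromosome 3 signal.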